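A step that separates a sample from its waste can send the target out with the waste. When bacterial surfactants are extracted into solvent, for instance, unsuitable acidity creates a layer between the two liquids. Its proteins probably hold on to product, so collecting only clear solvent understates production. A poor yield may thus reflect recovery alone.

**Worked case**

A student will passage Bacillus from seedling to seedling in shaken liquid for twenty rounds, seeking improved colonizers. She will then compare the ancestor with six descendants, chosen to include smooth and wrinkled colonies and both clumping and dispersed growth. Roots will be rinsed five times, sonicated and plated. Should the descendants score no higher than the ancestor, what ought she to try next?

Before adding passages, she should ask what her rinses contain. They occupy the position of the abandoned layer, and the sonicated root that of the clear solvent. Clumping descendants can make bulky biofilms that mostly shear off, so real improvement could go unrecorded.

She should reassess the same strains. Rinse-resistant counts can underrate clumpers, and washing until the clumps vanish would deepen the error. Two slow dips are enough, with extra roots imaged before and after. She should also place six colonized seedlings per strain beside sterile ones in fresh medium, shake for 48 hours, and plate the recipients. Where images show large losses and rankings differ, the recipients' counts deserve more weight.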